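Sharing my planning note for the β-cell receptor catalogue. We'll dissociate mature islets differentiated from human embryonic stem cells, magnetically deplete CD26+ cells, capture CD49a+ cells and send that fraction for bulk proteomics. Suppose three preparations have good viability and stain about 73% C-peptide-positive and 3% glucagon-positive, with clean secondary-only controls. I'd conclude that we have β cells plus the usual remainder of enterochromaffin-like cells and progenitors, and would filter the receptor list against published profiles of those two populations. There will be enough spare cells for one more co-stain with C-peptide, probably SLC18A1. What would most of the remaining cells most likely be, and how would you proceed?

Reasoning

The catalogue is meant to describe β cells, but the proteome will average everything the beads retain, and roughly a quarter of that is unidentified. Filtering against enterochromaffin-like cells and progenitors assumes that the remainder after sorting resembles the remainder before it. Nothing measured so far tests that.

Good viability makes dying cells an unlikely explanation, and the secondary-only controls argue against background staining. With 3% glucagon positivity, α cells are a small contributor. Some degranulated β cells could score negative, though I doubt they would make up a quarter of three healthy preparations.

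So what would survive both selections? CD26 depletion mainly removes α-like cells. CD49a capture enriches β cells relative to enterochromaffin-like cells and progenitors, so the two presumed contaminants are ones the method works against, although magnetic separation is leaky. But CD49a is an integrin subunit with no necessary tie to insulin expression. I would expect δ cells, which are close relatives of β cells, to escape CD26 depletion, and they could plausibly carry enough CD49a to be captured, though labs report mixed results on this. They would also be negative in both existing stains.

That would matter because δ cells have a rich receptor repertoire, which would pass through the proposed filter and be credited to β cells. A low SLC18A1 count would leave the remainder unnamed, while a modest one could seem to confirm the original assumption.

My best guess, held with moderate confidence, is that most of the remaining cells are somatostatin-positive δ cells. I would spend the spare co-stain on somatostatin with C-peptide, counting single and double positives separately. If somatostatin accounts for much of the gap, I would proceed with proteomics but describe the result as a β/δ-enriched catalogue, using δ-cell profiles to flag ambiguous receptors without deleting shared ones.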